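If a method catches the cells you checked, has it caught the rest? Kits for purifying mouse T cells pull out natural killer cells by their surface markers. Mature ones are removed, but immature ones lack those markers and stay behind, dividing in the supposedly pure culture. Success with one subtype doesn't establish coverage of another.

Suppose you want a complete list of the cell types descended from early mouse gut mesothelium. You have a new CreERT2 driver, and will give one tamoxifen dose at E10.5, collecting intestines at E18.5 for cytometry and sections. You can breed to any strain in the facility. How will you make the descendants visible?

A complete list requires your brief intervention to catch every kind of founder, and any kind that escapes will keep functioning unnoticed. Recombination is your capture step, and unrecombined founders are your immature killer cells. The kit's escapers add unwanted cells, whereas yours subtract descendants from the list. No cleanup afterwards can recover them, so you must improve capture itself.

You may want the brightest reporter, but reporters at Rosa26 can differ upwards of tenfold in how many cells recombine. With Wnt2-CreERT2, faint R26R-EYFP reveals lung capillary descendants that brilliant mTmG can miss. We don't know why, so test your own driver. Breed it to EYFP/mTmG mice, compare labelled fractions and cell types within several litters, and search thick sections from the more efficient reporter before leaving any fate off your list.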